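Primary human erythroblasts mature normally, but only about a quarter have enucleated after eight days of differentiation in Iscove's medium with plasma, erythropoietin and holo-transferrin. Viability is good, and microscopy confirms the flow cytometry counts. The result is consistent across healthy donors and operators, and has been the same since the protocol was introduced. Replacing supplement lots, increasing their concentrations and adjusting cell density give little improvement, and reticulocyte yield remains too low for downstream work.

A ceiling this reproducible most likely reflects the Iscove's base itself. Its nutrient and salt concentrations differ from those in blood, and adding plasma or more supplements doesn't compensate. I would test these in order.

1. Compare Iscove's with human plasma-like medium (HPLM), which can roughly double day 8 enucleation and increase cell numbers. Give both 2% AB serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, match the density, and refresh on days 3 and 6. Insulin is unnecessary in HPLM, and heparin (4 U/mL) is needed only with plasma. The gain may vary between labs, and the cells' deformability and oxygen binding aren't established, so check those if your downstream work depends on them.
2. Reticulocytes may be forming and then lysing, which viability dyes miss. Look for red supernatant or free nuclei accumulating while reticulocyte counts stay flat. If so, try a cholesterol-rich lipid supplement and gentler handling.
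3. Expansion signals may be carrying over, although normal maturation makes this less likely. Wash twice at the switch, and try 1 µM mifepristone if you expand with dexamethasone.
4. Day 8 may be too early in Iscove's. Follow cultures to day 12 and harvest when absolute reticulocyte numbers peak.

Run these together in duplicate wells from three donors, alongside your current recipe. Count on days 6, 8, 10 and 12 using CD235a, Hoechst and counting beads. Judge by reticulocytes per input erythroblast, since the percentage also rises when nucleated cells die.

If nothing helps, coculture on MS-5 stroma or macrophages often improves enucleation. Otherwise, expand more cells and purify through a leukocyte filter, allowing for losing about half.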